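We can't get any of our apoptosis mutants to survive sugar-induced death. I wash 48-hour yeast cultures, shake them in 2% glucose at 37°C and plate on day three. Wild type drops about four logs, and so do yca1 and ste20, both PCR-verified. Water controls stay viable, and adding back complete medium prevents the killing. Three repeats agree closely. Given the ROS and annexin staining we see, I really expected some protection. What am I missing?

The likeliest problem is the 2% glucose (110 mM). Killing levels off near 10 mM (0.18%), and extra glucose makes it harder to rescue, so it can hide protection by yca1 and ste20. Good controls and close repeats won't reveal this.

The threshold may differ in your strain, so first titrate wild type at 0, 2, 4, 6, 8, 10, 20 and 110 mM, with fixed cell density and 2% sorbitol throughout for osmotic support. Choose the lowest dose giving full killing, checking that this isn't just your plating limit. Retest the mutants there alongside 2% glucose, and confirm that glucose remains in the low-dose supernatant.

If they still aren't protected, I'd consider these explanations:

1. The killing is direct metabolic damage. Glucose without other nutrients drives metabolism that cells cannot use for growth, with oxidative damage and loss of membrane integrity. Test whether ROS contribute using ascorbate at around 10 mM, matching the pH and including an antioxidant-only control. Rescue by glutathione or N-acetylcysteine is harder to interpret because they can supply nutrients.

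2. Day three hides a delay. A mutant could die more slowly and still reach the same endpoint. At the lower dose, plate serial dilutions at 0, 2, 4, 8, 24, 48 and 72 hours, normalising each strain to its own starting count. Look particularly where wild type retains 10 to 50% viability. If it falls too quickly to resolve, try 30°C.

3. Another regulated route is involved. Try aif1 and nma111, which can protect even at 2%, and nuc1 at the lower dose. Then test glucose signalling and respiration, using ras2, gpr1 and a rho-zero strain. These can change the physiological state of a 48-hour culture, so give each its own glucose-free control.

ROS accompany many kinds of death, and annexin also stains cells with ruptured membranes, so neither establishes a requirement for your genes. Stain early samples with annexin and propidium iodide together. An annexin-positive, PI-negative population appearing first would support an apoptosis-like stage, whereas simultaneous staining favours primary necrosis. Put the controls through the same spheroplasting, since digestion itself can produce staining, and check PI on undigested cells too.

Report protection seen only in low glucose as dose-dependent. If the survival curves overlap at both doses across three independent cultures, report no detectable requirement for Yca1 or Ste20 in your conditions, and follow up the medium rescue by adding back nitrogen (glutamate rather than ammonium), phosphate and other components separately.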